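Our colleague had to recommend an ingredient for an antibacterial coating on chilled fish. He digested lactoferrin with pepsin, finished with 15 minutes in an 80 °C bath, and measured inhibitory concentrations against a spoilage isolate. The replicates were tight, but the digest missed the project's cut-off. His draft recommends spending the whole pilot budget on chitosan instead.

The recommendation is premature. Heating can make this digest roughly twentyfold weaker, and lactoferricin's stability does not protect other components that may supply the activity. Evidence for that size is slim, so he should check directly. He should split fresh digests, heat one half, and stop the other by gradually adding 1 M NaOH to a stable pH 8.0. With pH and salt matched, inhibitory concentrations at least fourfold higher after heating, across independent digests, suggest real loss. The budget decision should wait for the unheated result.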